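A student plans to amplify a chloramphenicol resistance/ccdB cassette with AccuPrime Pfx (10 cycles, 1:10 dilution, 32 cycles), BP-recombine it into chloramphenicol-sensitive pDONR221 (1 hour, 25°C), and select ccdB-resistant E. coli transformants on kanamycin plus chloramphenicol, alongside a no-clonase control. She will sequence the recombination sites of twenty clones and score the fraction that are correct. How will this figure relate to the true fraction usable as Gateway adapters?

Kanamycin selects for the donor backbone and chloramphenicol for the incoming cassette, so unreacted donor should not grow, and the no-clonase plate will reveal background such as template carryover. Sequencing then establishes whether the recombination sites are intact.

A usable adapter also needs functional ccdB, which neither the junction reads nor growth in a resistant host establishes. Could 42 PCR cycles damage it often enough to matter? The gene is only about 300 bp, and Pfx proofreads. At roughly three errors per million bases per doubling, over perhaps 20 to 30 actual doublings, about 2–3% of copies would carry a mutation, and only some of those would be inactive. The resistant host gives such mutants little advantage. The expected loss is therefore less than one clone in twenty, well below the sampling uncertainty of roughly 10–20 percentage points.

The fraction with correct sites should be a good estimate of the usable fraction, overstating it by only a percentage point or two.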